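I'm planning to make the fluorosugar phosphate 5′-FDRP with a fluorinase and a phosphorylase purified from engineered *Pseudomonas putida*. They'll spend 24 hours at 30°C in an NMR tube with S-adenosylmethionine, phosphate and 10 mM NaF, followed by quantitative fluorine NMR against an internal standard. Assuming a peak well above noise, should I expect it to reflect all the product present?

The thing to ask of any total is whether the instrument sees only a selected portion, since whatever is left behind drops out of the answer. Capturing an HIV surface protein with an antibody, for example, selects molecules carrying more sugars than the population as a whole.

Your compound is vulnerable in living, fluoride-fed *P. putida*. It ends up mostly in the medium despite healthy-looking growth, so pellet extracts miss it.

That error requires a discarded fraction, and you have none. The reaction is measured in the tube where it happens. Expect the peak to represent the accumulated 5′-FDRP, integrate it against your standard, and report the concentration as usual.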